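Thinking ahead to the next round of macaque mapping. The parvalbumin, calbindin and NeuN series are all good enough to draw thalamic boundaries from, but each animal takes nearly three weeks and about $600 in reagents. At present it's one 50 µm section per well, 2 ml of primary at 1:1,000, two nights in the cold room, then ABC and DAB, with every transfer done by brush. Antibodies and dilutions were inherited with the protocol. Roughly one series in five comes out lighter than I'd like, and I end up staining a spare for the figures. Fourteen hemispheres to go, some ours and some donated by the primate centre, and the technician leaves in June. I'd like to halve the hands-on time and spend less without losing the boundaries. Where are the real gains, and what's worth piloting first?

The biggest gain is staining sections together in net inserts, which eliminates most brush transfers. Six sections in 4 ml, gently agitated, also cuts primary use by two thirds. Pilot that first against your current method on adjacent spare sections.

Next, titrate each antibody at 1:1,000, 1:2,000 and 1:4,000, using both local and donated tissue and judging boundaries blind. Keep the two nights, since waiting costs no labour.

Check whether the pale series follow tissue source or staining run. Source suggests longer fixation, so try citrate at 80°C for 30 minutes. If NeuN stays pale, try Abcam's mouse ab104224 at 1:5,000, which can tolerate years of fixation in human cortex. That may not hold across labs or species, so check on spares. Run suggests detection, so use fresh peroxide and develop alongside a reference section.

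Nissl could replace NeuN if you only need cytoarchitecture. Have the technician section the available hemispheres into cryoprotectant and train a successor before June.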